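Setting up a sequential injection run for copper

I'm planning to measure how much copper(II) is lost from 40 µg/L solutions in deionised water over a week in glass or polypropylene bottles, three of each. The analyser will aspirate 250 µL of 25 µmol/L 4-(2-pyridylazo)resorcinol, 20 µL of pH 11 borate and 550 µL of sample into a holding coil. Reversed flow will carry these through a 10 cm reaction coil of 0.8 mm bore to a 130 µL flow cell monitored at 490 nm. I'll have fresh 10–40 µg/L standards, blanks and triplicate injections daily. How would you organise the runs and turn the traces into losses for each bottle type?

In sequential injection, the stacked zones merge during aspiration and flow reversal, and the dye complexes copper rapidly where they overlap. Your reaction coil holds only about 50 µL, but mixing has already begun in the holding coil, and any incomplete colour development is shared by standards and samples. Its length therefore won't bias the losses.

Measure each bottle immediately after filling, then daily. Each day, run blanks and fresh standards, then the six bottles in random order, in triplicate, rinsing between solutions. Finish with a blank and a mid-range standard to check drift.

Take the peak height above baseline in a fixed time window, subtract the mean reagent blank, and convert to concentration using that day's calibration. Average the triplicates and calculate each bottle's percentage loss as 100 × (C₀ − Cₜ)/C₀. Report readings under your lowest standard as below 10 µg/L.

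Plot mean loss and standard deviation against time for glass and polypropylene, and compare the day-seven losses using the three bottles per material as your replicates.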